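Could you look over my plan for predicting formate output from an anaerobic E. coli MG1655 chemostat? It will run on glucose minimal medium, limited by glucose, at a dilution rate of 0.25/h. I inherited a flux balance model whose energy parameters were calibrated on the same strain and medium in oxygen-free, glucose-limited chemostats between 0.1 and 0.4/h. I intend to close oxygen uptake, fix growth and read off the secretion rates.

Your plan is sound, and you can keep the parameters you have.

Trouble arises when ATP maintenance fitted to aerobic cultures is carried into fermentation. The growth-associated and non-growth-associated terms together reach about 70 mmol/gDW/h in fast aerobic E. coli, against a nearly constant 20 or so anaerobically, so aerobic values must be replaced. Your calibration was already done without oxygen. It also shares your strain, medium and limitation, and its range includes your dilution rate.

1. Close oxygen uptake and fix growth at 0.25/h.
2. Fix succinate secretion at a value interpolated from the calibration data.
3. Minimize glucose uptake and read the formate flux, checking whether it varies among equally optimal solutions.
4. Multiply that flux by biomass concentration and working volume to obtain output per hour.

Maintenance estimates are mixed across laboratories, so there is no reason to force your fit to equal 20. Once the vessel reaches steady state, compare measured formate, acetate and ethanol with the predictions, as you would for any model.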